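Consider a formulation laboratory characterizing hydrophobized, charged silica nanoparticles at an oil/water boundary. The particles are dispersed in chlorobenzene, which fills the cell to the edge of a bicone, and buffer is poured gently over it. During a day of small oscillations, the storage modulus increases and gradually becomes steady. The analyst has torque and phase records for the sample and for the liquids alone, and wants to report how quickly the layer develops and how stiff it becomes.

A bicone's torque contains contributions from the interface and from both adjoining liquids, so an interfacial modulus is obtained by accounting for the bulk drag. Anything resting against the interface also contributes. This matters when dense particles are dispersed in an upper oil that absorbs water, such as octanol, because they may aggregate, settle and imitate a growing film.

Here the particles are in the lower liquid. Chlorobenzene is denser than water, and silica is denser still, so any aggregates fall away from the interface. Sediment cannot build up there, and the standard analysis applies.

1. Confirm from the run record that the bicone edge was at the interface, the temperature was constant and the instrument's inertia was calibrated.

2. Compare the sample torque with that of the liquids alone. Treat early readings that cannot be distinguished from this blank as below the detection limit.

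3. Enter the cell dimensions and the densities and viscosities of both phases into the bicone flow analysis. Calculate the interfacial storage and loss moduli from the torque and phase.

4. Plot both moduli against interface age. Average the steady portion, and describe the development time by a stated criterion, such as the time to reach 90% of the plateau.

5. Run a frequency sweep on the mature layer at small strain, omitting frequencies at which inertia dominates. A storage modulus that exceeds the loss modulus and varies little with frequency indicates a mainly elastic layer.

6. Run an amplitude sweep last, because it may damage the layer. Verify that the earlier measurements used a strain within the linear range, and repeat them at lower strain if they did not.

7. Repeat with fresh interfaces to establish the scatter.

Report the plateau and development time as properties of the interfacial layer, stating the particle concentration, buffer, temperature, frequency and strain.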